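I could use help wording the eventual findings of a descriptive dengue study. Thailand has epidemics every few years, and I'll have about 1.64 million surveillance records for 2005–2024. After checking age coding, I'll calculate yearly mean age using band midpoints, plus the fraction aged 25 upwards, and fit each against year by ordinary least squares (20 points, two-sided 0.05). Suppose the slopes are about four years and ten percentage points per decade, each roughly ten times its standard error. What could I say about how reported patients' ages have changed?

Fitting by ordinary least squares treats years as independent, although epidemics and the immunity they leave can link neighbouring years. With slopes ten times their standard errors, those errors would need to be nearly five times too small to remove significance. A residual correlation of 0.5 between successive years would inflate them roughly 1.7-fold, and even 0.8 only about threefold. Cycles lasting a few years also repeat several times in this window, so they are unlikely to create a sustained trend. Autocorrelation-robust intervals may be wider, but the finding should hold.

Replacing ages with band midpoints adds some error, especially in an open-ended oldest band. A steady error shifts the mean without changing its slope, however, and the fraction aged 25 upwards rises without relying on midpoints at all.

Counting surveillance records also brings in Thailand's population ageing and any changes in adult diagnosis or reporting. These could contribute substantially to the shift, but they concern its explanation and leave a description of reported patients intact.

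Suitable wording would be: “Among approximately 1.64 million dengue cases reported in Thailand during 2005–2024, the age distribution shifted markedly towards older ages. Mean age, estimated from age bands, rose by about four years per decade, and the proportion aged 25 or older rose by about ten percentage points per decade.” These slopes correspond to fitted increases of roughly 7.6 years and 19 points across the period. Confidence intervals should accompany them, while any claim about age-specific risk would need population denominators.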